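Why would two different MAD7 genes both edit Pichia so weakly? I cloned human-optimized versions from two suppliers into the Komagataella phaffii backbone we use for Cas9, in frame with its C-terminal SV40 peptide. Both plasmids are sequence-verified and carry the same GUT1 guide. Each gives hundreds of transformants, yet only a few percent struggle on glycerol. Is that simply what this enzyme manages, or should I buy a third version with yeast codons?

Both constructs share the likeliest culprit, the SV40 nuclear localization signal. Although fine for Cas9, it can hold MAD7 an order of magnitude below its potential here.

Rebuild each gene with a single C-terminal signal from K. phaffii Set7. Transform all four plasmids side by side, count colonies, and patch 40–70 unbiased picks per plasmid onto glycerol. Choose the best combination, because the signal's benefit depends on the coding sequence. Yeast codons are a gamble that can bring scarce colonies and no knockouts. Set7 has had little testing across targets, so verify your choice beyond GUT1.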